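An immunologist would naturally suppose that a cultured piece of intestine still contains its responding cells. Yet I read that mouse gut sheds its villi overnight, and these scraps of lining can take the entire detectable response into the discarded medium. What's left gives good RNA and a misleading negative.

Root microbiologists have similar trouble. They wash seedlings before counting attached bacteria, but the wash strips thick growth from clumping strains, making strong colonizers look ordinary. Each time, a sensible bit of housekeeping removes a particular kind of material, and the remainder gets mistaken for the whole.

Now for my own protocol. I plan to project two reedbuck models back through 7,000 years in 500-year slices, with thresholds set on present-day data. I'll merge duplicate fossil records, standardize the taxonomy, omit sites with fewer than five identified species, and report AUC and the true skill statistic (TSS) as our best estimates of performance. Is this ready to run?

Omitting short species lists is my wash. I mean it to remove false absences, but it also removes places. If those lie mainly where the models predict no reedbuck, then easy true negatives are my shed villi, and I might blame the models for a weakness produced by my selection. The bench cases can't tell me where poor sites lie. The fossil evidence, covering just one antelope on a coarse grid, points towards predicted-unsuitable ground.

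So the protocol needs revising. Filtering may lower specificity, TSS and AUC while raising sensitivity and precision, and its best use is to challenge my model ranking. I'll first compare the proportions of poor and rich sites predicted suitable, keeping presences and absences apart. Then I'll score everything and repeat at minima of two, three, four and five, noting counts and prevalence. I'll compare models only within a cutoff, and call one better if it keeps its lead across them.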